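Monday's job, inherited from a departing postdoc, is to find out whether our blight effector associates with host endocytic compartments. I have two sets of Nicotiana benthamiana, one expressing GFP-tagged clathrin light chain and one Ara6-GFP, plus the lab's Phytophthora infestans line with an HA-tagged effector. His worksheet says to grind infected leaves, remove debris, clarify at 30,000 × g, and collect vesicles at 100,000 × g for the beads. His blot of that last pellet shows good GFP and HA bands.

The word "clarify" beside 30,000 × g is what stops me. In leaves, that pellet is likely to hold most of the effector I can recover with either bait. Plant vesicles lose their coats gradually and still bear clathrin at the early endosome, so my targets are probably much bigger than a textbook coated vesicle. His good bands only show that two proteins landed in one tube. The HA could be in different vesicles altogether, perhaps the pathogen's.

I'm rewriting the worksheet around the pellet he threw away.

1. I'll inoculate both sets heavily and harvest on day three or four, since few vesicles will carry effector.
2. After grinding without detergent and removing debris, I'll collect the 30,000 × g pellet as my main sample. Its supernatant goes on to 100,000 × g.
3. I'll take up each pellet in detergent-free buffer and run separate anti-GFP captures. If supplies run low, the slower one comes first.
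4. I'll load eluates by equal leaf weight and compare both HA alone and HA divided by captured GFP. That decides which fraction I pursue. An endosomal marker won't, because it will turn up in both.

I also need an HA-tagged secreted protein that stays in the apoplast, which may pellet but should vanish on capture. ER, Golgi and chloroplast markers should vanish at that stage too. To address direct binding, I'll express the effector in the plant cytoplasm minus its signal peptide, expecting it to come down with its known partner and neither bait. My puncta should take up FM4-64 and disperse in Triton X-100 with no loss of bait protein.

Support for the slower pellet is narrow and unquantified, so step 4 matters for our effector. Even with clean controls, I'll write "associated" until I have protease protection data.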